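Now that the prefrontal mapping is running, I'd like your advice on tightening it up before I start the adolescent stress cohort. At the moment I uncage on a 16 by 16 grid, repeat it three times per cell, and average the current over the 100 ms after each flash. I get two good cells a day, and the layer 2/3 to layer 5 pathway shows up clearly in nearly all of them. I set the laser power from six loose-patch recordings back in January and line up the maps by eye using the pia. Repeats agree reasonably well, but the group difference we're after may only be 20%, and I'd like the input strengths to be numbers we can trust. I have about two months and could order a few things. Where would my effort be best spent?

I'd put most of the effort into calibrating how strongly the flash drives presynaptic cells, in both control and stressed animals. Stress can alter excitability, inhibition and dendritic structure, so a 20% change in evoked spiking could pass for a 20% change in connectivity, and six recordings from January can't exclude that.

In order of priority, I would do the following:

- Collect loose-patch excitation profiles from about 10 to 15 layer 2/3 pyramids per group, across several age-matched animals, and continue throughout the cohort. Measure total spikes per map, their latency and their distance from the soma. Keep one power for both groups, and report input both raw and normalized to spiking.
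- Stabilize the stimulus. Order a photodiode and beam sampler to log every flash, check power at the sample daily, and buy one lot of caged glutamate. Keep bath volume, temperature and recirculation time fixed, because evaporation raises the concentration.
- Separate synaptic input from direct responses. Map a few cells in TTX to set a latency cutoff, often around 7 ms, and exclude contaminated sites. Shorten your window to about 50 ms if the evoked spikes fit within it, and subtract a matched baseline for spontaneous events.
- Check whether inhibition hides input. Flashes also fire parvalbumin (PV) interneurons, which can stop presynaptic pyramids from spiking, unevenly across layers. The effect in prefrontal cortex is uncertain, so if you can get PV-Cre mice, inject Cre-dependent halorhodopsin across the mapped area 2 to 4 weeks ahead. Map with and without PV silencing, using 593 nm light from 7 ms before to 60 ms after each flash. If input rises appreciably, compare groups using silenced maps, calibrating spikes under the same light.
- Replace alignment by eye with measured coordinates. Photograph each slice and record the pia, midline, white matter and soma depth, keeping the subregion and cutting angle consistent.
- Fix your acceptance criteria now, such as series resistance below 25 MΩ with less than 20% drift. Interleave the groups, and record and analyze blind.

Use your existing maps to estimate variance and run a power calculation before ordering animals. Cells from one animal aren't independent, so use a mixed model and favor more animals over more repeats. As an illustration, a 25% coefficient of variation between animal means requires about 25 animals per group for 80% power.

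I'd keep the grid and three repeats, spend a month on calibration, then pilot the finished protocol.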